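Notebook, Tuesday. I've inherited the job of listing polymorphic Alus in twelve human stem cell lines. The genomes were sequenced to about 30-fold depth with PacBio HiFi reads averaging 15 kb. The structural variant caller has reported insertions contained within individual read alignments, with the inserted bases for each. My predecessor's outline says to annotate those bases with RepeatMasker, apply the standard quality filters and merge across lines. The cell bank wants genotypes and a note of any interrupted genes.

My first thought is whether the outline needs exclusion zones. They are needed when a caller infers an insertion because a mate or a clipped end resembles Alu. Reads from a resident 7SL locus can then be mistaken for a new element, which is the reason to exclude 200 bp around those annotations. Pairs from the tails of the fragment distribution also generate calls near reference Alus, which is the reason to pad by a fragment length for pair-only evidence.

Here, though, each supporting read runs through one flank, the entire insertion and the other flank. The extra bases are established before anything is compared with Alu. An ordinary 7SL locus contributes no extra bases, and there are no mates to look discordant. Neither mechanism applies, and those zones would just cost me good calls. I'll follow the outline.

1. I'll keep insertions that pass the caller's filters and have several independent, confidently mapped spanning reads.
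2. I'll run RepeatMasker on the inserted bases and select those consisting mainly of one Alu. Full-length copies should be around 300 bp.
3. I'll record poly(A) tails and target site duplications, which help separate retrotransposition from a local duplication that happens to contain an Alu.
4. I'll merge calls across lines by position, length and sequence similarity, allowing a little breakpoint wobble.
5. I'll genotype every site in every line from reads spanning the filled or empty allele, marking poorly covered sites as missing.
6. I'll intersect the list with gene annotations and inspect the alignments at each coding hit.
7. I'll send a random selection for PCR to estimate false discovery, and have the coding hits confirmed separately.

A well-supported insertion stays on the list even if it sits right beside a reference Alu.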